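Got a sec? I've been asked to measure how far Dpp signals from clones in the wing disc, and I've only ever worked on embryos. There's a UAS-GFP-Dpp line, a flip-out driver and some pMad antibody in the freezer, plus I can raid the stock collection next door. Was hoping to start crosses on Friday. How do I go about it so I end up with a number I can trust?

Measure pMad decay around sparse, marked clones.

1. On Friday, cross hs-FLP; Act>CD2>Gal4 with UAS-nuclear RFP to UAS-GFP-Dpp, plus a control lacking Dpp. Check yours carries FLP and a marker, since secreted GFP blurs clone edges. Loss of CD2 staining also works.
2. Heat shock for about 10 minutes at 37°C, 48 to 72 hours after laying, shortening this if clones crowd.
3. Dissect wandering larvae, fix inverted heads for 20 minutes in 4% formaldehyde, stain and image at identical confocal settings.
4. Choose isolated lateral clones, away from endogenous pMad, and measure outward from their edges, avoiding folds.
5. Subtract position-matched control profiles and fit an exponential. Report decay length in microns with a confidence interval, using about 15 discs from three crosses, one value per disc.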